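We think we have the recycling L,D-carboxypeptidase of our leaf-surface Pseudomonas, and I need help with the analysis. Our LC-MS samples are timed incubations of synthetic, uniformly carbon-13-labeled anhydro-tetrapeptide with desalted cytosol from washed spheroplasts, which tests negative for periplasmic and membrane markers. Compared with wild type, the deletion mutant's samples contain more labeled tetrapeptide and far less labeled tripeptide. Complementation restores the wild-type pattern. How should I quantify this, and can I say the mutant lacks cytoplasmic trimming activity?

Yes, you can read these peaks as substrate and product. That reading becomes ambiguous when the fragments come from each strain's own wall, because losing a periplasmic transpeptidase changes what the wall sheds. You supplied the same labeled substrate to clean cytosol, so any labeled tripeptide was made in the tube. An ordinary enzyme activity analysis will do.

1. Integrate the labeled anhydro-tetrapeptide and anhydro-tripeptide peaks, confirming their identities by mass and retention time. Convert areas to amounts with a calibration curve for each compound, since they may ionize differently.

2. Subtract any tripeptide present at time zero, and use a buffer-only or heat-inactivated incubation to correct for background conversion.

3. Confirm that tripeptide gained roughly equals tetrapeptide consumed. Cytosol contains other recycling enzymes, including the amidase AmpD, so if material is missing, include the labeled free peptides in your totals.

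4. Plot product against time and fit the early linear portion, ideally before about a tenth of the substrate has been used. Divide the slope by the amount of protein added to obtain specific activity in nanomoles per minute per milligram. Check that doubling the extract roughly doubles the rate.

5. Calculate a rate for each independently grown culture, averaging repeat injections first. Express mutant and complemented activities as 100 × strain activity ÷ wild-type activity, and show the individual values with their spread. If the mutant's product is too low to quantify, give an upper limit.

6. Report that the gene is required for the cytoplasmic tetrapeptide-trimming activity you measured, or for most of it if some remains. The complemented strain ties that loss to your deletion, and the fractionation supports the compartment.

This is good evidence for your proposed assignment, and you need no wall profiles or import mutants to interpret it. If you later want to prove that the protein itself is the catalyst, run the same incubation with purified protein.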